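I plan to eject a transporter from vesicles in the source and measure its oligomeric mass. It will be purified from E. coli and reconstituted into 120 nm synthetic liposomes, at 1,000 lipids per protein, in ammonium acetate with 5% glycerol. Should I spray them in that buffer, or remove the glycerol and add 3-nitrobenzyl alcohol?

Before adopting either recipe, ask what it was developed on, since the help needed to free a protein probably depends on how much material surrounds it.

Cell-derived vesicles have only about 30–50 lipids per protein and tend to aggregate. For them, copying the liposome recipe means discarding something useful, because 5% plain glycerol both supercharges sufficiently and keeps the spray going.

Your protein comes from cells, but its membrane doesn't. At 1,000 lipids per protein, you have exactly the kind of sample on which stronger agents work. Matching the supercharger to the membrane therefore gives the standard method. Exchange into glycerol-free ammonium acetate, add 0.1% 3-nitrobenzyl alcohol, and tune the source until the transporter's charge states resolve.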